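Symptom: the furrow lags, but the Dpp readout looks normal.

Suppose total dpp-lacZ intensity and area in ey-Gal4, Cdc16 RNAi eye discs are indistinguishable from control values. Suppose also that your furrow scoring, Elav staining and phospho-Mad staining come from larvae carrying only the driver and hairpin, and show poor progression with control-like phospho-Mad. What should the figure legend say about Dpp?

Report impaired furrow progression with no detectable overall change in Dpp signaling. Trouble arises with this fly knockdown when its morphology is classified in dpp-lacZ carriers. In those animals, a poorly advancing furrow becomes an absent one, even though controls with the reporter still form theirs. Your classification comes from larvae with only the driver and hairpin, so it already describes the knockdown itself. Phospho-Mad in those same discs independently supports the lacZ measurement. Present the two readouts together and write the legend as planned.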